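Does normal output mean that a disabled part was doing nothing? In mammalian cells, cargo leaves the Golgi on schedule without the sorting factor AP-1, because microtubule-dependent tubules offer another exit. With microtubules disrupted, cells lacking AP-1 export more slowly than those that have it. Some contributions become measurable only after the fallback is closed.

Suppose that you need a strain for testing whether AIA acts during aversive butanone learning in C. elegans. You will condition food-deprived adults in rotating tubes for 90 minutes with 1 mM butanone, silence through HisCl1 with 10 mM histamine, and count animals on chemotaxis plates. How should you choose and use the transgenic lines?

Plate counts, like export rates, record completion by any route, so a surviving route can disguise a blocked one. AIA occupies AP-1's position, with unidentified neurons probably providing the fallback. Choosing the most AIA-specific line therefore risks a false negative. Since you cannot target unknown partners, start broad and subtract.

1. Build gcy-28d::HisCl1::SL2::GFP and score every line, because patterns vary. Keep those with reliable expression in AIA plus other neurons, and restricted lines for comparison.
2. Find a line that loses learning on histamine, learns without it, and shows normal attraction after histamine alone.
3. Inject sense and antisense HisCl1 plasmids at equal concentrations, using the long ins-1 promoter.
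4. Target GFP likewise to check where knockdown occurs, remembering that ASI may be affected.
5. Retest on histamine. If learning returns, attribute the defect to a circuit that includes AIA.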